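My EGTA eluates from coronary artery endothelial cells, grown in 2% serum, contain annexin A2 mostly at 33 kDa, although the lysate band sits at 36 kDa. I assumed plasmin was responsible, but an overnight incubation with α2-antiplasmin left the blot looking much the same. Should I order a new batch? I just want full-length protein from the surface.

Your antiplasmin may be fine. That fragment can come mainly from a chymotrypsin-like activity, probably in the serum, while plasmin yields an almost identical size. Inhibit just one and the other keeps cutting.

Strip away the existing surface protein with EGTA, then culture for up to 24 hours with both 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin before eluting. The evidence comes from a single endothelial line, so include untreated wells and each inhibitor alone. With a C-terminal antibody, the combination should show barely any signal beneath 36 kDa.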